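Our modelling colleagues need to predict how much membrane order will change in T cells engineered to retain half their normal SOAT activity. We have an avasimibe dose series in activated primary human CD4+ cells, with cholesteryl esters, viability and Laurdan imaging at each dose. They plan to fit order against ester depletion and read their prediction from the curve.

Every point on that curve comes from avasimibe, which also curbs glucosylceramide synthase (GCS) in this cell type. The engineered cells will lack that drug action.

Let E be ester depletion and G the loss of GCS activity. In a simple additive approximation, the change in order is aE + bG. If dosing moves both together, so that G = kE, the fitted slope is a + bk. The prediction needs a alone, and even a perfect fit is compatible with a being zero.

First examine k. At each dose, quantify plasma membrane hexosylceramide and ceramide, and normalise their ratio to the donor's vehicle value. A consistent decline suggests that GCS is being suppressed.

Next examine b, which is not established for membrane order, by imaging cells given eliglustat or lacking GCS. D-PDMP would introduce further off-target terms.

Finally, estimate a from a non-toxic pactimibe series covering the same ester range, after verifying that its sphingolipids stay constant. Give the modellers that curve. If it is flat while eliglustat reproduces avasimibe's effect, predict little change from halving SOAT activity.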